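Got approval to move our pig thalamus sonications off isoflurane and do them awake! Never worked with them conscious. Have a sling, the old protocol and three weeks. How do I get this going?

Start sling training now, because habituation will take most of your three weeks. Have the vet or a handler who knows awake pigs join the first sessions and agree on stopping criteria.

In week one, hand feed, teach them to follow a target into the sling, and lift for a minute or two. Train once or twice daily, before meals. In week two, build to 15 or 20 minutes, adding clippers, headgear, warm gel and equipment noise. In week three, rehearse full sham sessions of about 30 minutes, then pilot your calmest pig. Applesauce from a syringe works well, but give it between trials, since chewing moves the head.

Build the mount in parallel. I'd fix the transducer to a custom fitted cap, registered to existing imaging, and recheck the fit weekly as they grow. An implanted mount is more repeatable, but needs approval and healing time.

Keep the old frequency and target, but start at about a quarter of the intensity and step up, since isoflurane changes responsiveness. Settings that are harmless under anesthesia can make even well trained sheep shake their heads, and pigs may or may not do the same. Test each pig and pulsing scheme for about ten seconds, back off if it reacts, and confirm the tolerated dose still works. Ramp the pulses to reduce audible clicks, and include sham trials and off-target trials at that same intensity.

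Stop for sustained struggling or squealing, open-mouth breathing or blotchy skin, and keep the room cool. If a pig won't settle, give it another week. Light midazolam through your vet is a fallback, though it also alters thalamic activity.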